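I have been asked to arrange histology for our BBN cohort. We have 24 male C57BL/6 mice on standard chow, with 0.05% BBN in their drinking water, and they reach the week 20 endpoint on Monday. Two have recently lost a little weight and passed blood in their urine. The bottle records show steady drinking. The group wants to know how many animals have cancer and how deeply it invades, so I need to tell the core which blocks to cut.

Could the main disease lie outside the bladder? That happens in BALB/c females on this dose and chow. Most develop carcinoma of the renal pelvis or ureter, which is the likeliest reason they waste and die early, and bladder sections miss it.

These are C57BL/6 males, though, so the bladder is the expected site, and late hematuria fits. I will have the two mice assessed today and proceed as usual: routine necropsy, then inflate, fix and section every bladder for H&E staging. Incidence will be mice with bladder carcinoma divided by mice examined.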